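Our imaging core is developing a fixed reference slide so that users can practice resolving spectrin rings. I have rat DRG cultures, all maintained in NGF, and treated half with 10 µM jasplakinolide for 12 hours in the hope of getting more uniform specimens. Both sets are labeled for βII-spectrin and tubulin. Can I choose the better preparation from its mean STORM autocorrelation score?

That score cannot tell you whether users will land on an empty stretch. Unlike NGF deprivation, which disorders spectrin where it sits, this treatment can leave good rings interrupted by spectrin-free patches. The evidence comes from one mouse system, so compare your own two sets.

Trace axons in tubulin and calculate spectrin-covered length over traced length. Separately, subtract the 95 nm autocorrelation trough from the 190 nm peak. Adopt the drug only if order improves without sacrificing coverage. Sample distally in both sets, checking on untreated slides whether proximal rings are weaker, as expected.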